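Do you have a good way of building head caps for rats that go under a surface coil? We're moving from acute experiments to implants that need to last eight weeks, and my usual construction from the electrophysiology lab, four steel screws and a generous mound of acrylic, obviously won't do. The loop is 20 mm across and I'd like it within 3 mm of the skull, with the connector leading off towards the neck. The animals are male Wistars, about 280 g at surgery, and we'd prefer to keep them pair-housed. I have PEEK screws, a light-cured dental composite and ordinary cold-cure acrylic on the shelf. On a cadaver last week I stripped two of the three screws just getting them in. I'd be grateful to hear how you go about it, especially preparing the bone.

I'd make a thin composite cap bonded directly to the skull, with two PEEK screws as backup. You'll need a dental adhesive, since neither of your materials bonds well to bone alone.

- Scrape off all periosteum, clean briefly with 3% peroxide, rinse thoroughly and dry. Stop every bleeding point, because blood ruins the bond.
- PEEK won't reliably cut its own thread, which probably explains the stripping. Drill to tapping size (0.95 mm for M1.2, 1.25 mm for M1.6), then cut the thread with a hand tap or matching steel screw. Insert about two turns, outside the loop's footprint.
- Apply self-etch adhesive and cure it, then add composite in 1 mm layers, avoiding bubbles, which cause dropout.
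- Keep the cap under 2 mm, checking with a dummy loop. Lay the leads flat and anchor the connector over the interparietal bone, pointing backwards.
- Smooth the edges and close the skin snugly around them.

If the bond fails, switch to Super-Bond (C&B Metabond). Save the acrylic for the connector.

Allow several days' recovery with analgesia across a mesh divider, then reunite the original pairs with connectors covered and low hoppers removed. Check the margins regularly, as these rats are still growing. First, though, scan and tug-test one more cadaver.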